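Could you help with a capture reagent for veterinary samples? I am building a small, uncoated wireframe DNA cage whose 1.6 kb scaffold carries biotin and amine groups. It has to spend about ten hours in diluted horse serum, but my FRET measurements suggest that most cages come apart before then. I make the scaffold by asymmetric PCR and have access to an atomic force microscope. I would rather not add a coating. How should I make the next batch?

The serum lifetime of such a cage depends on how well it folded as much as on how resistant its backbone is. You can protect the scaffold with α-thio-dNTPs, but only about 15–20% is helpful to aim for. Folding is impaired at 35% and poor at 50%, even though PCR still delivers product, so the highest share that amplifies will give you fragile cages.

1. Prepare mixtures with 0, 10, 15, 20 and 35% α-thio-dNTPs, treating all four bases alike and keeping your biotin and amine labeling constant. For 200 µM per base, the default 20% mixture contains 40 µM thio and 160 µM normal nucleotide. These percentages describe the mixture, not actual incorporation. A 15% mixture is also a good candidate for a scaffold with your extra groups.
2. Run asymmetric PCR with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Gel-purify the scaffold, allowing for roughly 0.3–0.8 pmol per 50 µL when deciding how many reactions to pool.
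3. Fold donor-only and donor–acceptor cages using 20 nM scaffold and 200 nM of each staple in TAE with 12 mM MgCl₂.
4. Examine every level by gel and microscopy. If unfolded scaffold is more frequent than at 0%, move to a lower level. Do not expect more staples to fix it.
5. Incubate all samples in one lot of horse serum at your working dilution. Calculate E = 1 − I_DA/I_D, where I_DA and I_D are donor intensities with and without acceptor.
6. Add DNase at the end, and estimate the intact fraction as (E − E_digested)/(E_initial − E_digested).
7. Scale up the well-folded preparation that survives best, even if another gave more DNA.

A reasonable hope is to double ten-hour survival, from about a quarter to about half. That guidance rests on one geometry in mouse serum, so your own series must settle it for horse serum. Remember also that FRET cannot report damage far from the dyes.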